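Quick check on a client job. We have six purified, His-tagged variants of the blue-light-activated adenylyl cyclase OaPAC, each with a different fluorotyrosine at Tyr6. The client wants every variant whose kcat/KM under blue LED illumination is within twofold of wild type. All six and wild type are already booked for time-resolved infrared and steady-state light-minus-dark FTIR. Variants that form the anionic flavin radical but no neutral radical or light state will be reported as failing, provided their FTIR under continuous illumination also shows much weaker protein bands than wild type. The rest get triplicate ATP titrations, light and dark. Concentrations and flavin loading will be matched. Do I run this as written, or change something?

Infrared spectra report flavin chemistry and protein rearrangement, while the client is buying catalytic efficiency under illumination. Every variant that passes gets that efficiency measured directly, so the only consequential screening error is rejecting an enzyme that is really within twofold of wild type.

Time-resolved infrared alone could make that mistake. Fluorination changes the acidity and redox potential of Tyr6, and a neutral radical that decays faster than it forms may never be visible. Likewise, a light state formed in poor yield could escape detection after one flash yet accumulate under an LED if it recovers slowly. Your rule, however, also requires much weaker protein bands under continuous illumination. What if part of the sample were active before the lamp came on? Altering a residue at the heart of the switch could plausibly do that. This fraction would vanish from a light-minus-dark spectrum while still making cAMP. If the rest switched in poor yield, single flashes would show nothing beyond the anion, yet the LED could gradually bring it into action. Both rejection conditions would be met, for different reasons, by a working enzyme. Their agreement is therefore weaker confirmation than it looks.

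Neither spectrum measures KM, either. An enzyme with a third of the turnover and a third of the KM would match wild type on the client's criterion. Many stalled variants may really be inactive, but these spectra cannot say which, and finding out costs at most six more sets of titrations on protein you already have.

Change the plan so that every variant gets the light and dark ATP titrations alongside wild type, and judge each by kcat/KM under the continuous LED. Failing any on infrared alone risks leaving a qualifying enzyme off the client's list.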